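Seeing a brain slice recording fade, you might blame its voltage indicator, Archon1, for bleaching. But a lamp excites Archon1 weakly, and the recording includes the tissue's natural fluorescence, which is possibly the part that declines. Imaging unlabelled slices helps to tell them apart.

More generally, a trend in a combined signal need not belong to the component that interests you.

**Exercise**

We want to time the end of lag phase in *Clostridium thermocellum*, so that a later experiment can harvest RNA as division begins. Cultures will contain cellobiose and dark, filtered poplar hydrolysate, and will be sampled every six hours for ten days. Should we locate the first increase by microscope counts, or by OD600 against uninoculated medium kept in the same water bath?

**Solution**

The optical method seeks a small change on top of a substantial background. Whenever such a background declines, the target must make up the loss before any increase appears.

The first new cells are like the weakly excited indicator, and the dark liquor is like the glowing tissue. Fading would make lag seem too long, and the RNA would be harvested late. The match fails at the control, however. An unlabelled slice still contains its tissue, whereas uninoculated medium lacks the very cells that change its colour.

Choose the counts. Wild-type and tolerant *C. thermocellum* can both decolorize poplar hydrolysate sufficiently to give negative OD600 values, so a level stretch may already include growth. Count replicate samples from inoculation onward, and take the first sustained rise beyond their scatter. If you also want an optical curve, read each sample against water before and after spinning out the cells, subtract the second value from the first, and check the curve against your counts.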